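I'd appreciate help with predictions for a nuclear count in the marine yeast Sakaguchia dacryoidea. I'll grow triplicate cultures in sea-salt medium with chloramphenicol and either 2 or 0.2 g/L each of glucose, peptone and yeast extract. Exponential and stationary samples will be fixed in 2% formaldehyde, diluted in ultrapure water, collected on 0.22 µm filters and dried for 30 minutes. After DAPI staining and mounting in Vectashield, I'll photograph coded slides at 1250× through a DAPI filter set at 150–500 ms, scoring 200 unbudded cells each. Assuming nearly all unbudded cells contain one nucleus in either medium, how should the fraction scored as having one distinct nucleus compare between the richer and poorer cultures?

With the true nuclear number fixed, I need to ask whether a nucleus would be harder to see in one medium than the other. Fixation, filtration and mounting are shared, but the cells' composition may differ, so optical errors need not cancel.

My first thought is autofluorescence. Yeasts can glow blue under ultraviolet excitation, formaldehyde can add to this, and the intensity can vary with nutrition. To change the count, though, that background would have to hide the nucleus or imitate a second one. DAPI brightens roughly twentyfold on binding DNA, and the nuclear signal is concentrated in a spot around one or two micrometres across. I would expect that spot to remain visible through a moderate change in diffuse background. This yeast's carotenoids fluoresce very weakly, and 150–500 ms is an ordinary exposure range. An unstained slide from each condition at matching exposure would show how much margin there is.

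I also wonder about staining differences, particularly in stationary cells with thicker walls and more storage material. Weaker dye entry could dim nuclei, while mitochondrial DNA and polyphosphate could add spots. However, fixed, dried cells generally admit DAPI, mitochondrial nucleoids are much smaller than the nucleus, and polyphosphate fluoresces yellow-green with DAPI. These effects seem more likely to produce a few ambiguous cells than to alter most scores. I would record those cells as unscorable, separately from multinucleate ones.

I therefore predict a high and similar fraction with one distinct nucleus in the richer and poorer cultures, in both growth phases. Cell size and brightness may differ without changing that count. At a fraction near 95%, scoring 200 cells gives a sampling uncertainty of roughly three percentage points either way, so I would not read much into gaps of that size.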